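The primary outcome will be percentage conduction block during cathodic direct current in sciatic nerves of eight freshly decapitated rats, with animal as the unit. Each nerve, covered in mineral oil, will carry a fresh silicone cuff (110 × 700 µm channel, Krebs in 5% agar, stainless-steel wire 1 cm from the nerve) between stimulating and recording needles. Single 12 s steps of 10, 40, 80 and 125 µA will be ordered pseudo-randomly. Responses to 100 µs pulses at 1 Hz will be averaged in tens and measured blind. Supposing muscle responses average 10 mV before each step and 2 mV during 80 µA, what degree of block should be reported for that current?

Let's follow the signal: a pulse launches a volley, the volley passes through the cuff, and the surviving impulses cross the neuromuscular junction to give our muscle voltage. Where else could we lose 8 mV?

Without circulation, the preparation will run down. But that takes minutes to tens of minutes, whereas we would need an 80% loss within seconds of each fresh baseline. With baselines averaging 10 mV and the currents shuffled, rundown should contribute little.

Next we follow the direct current, because electrolysis products could injure the nerve. Our 80 µA for 12 s delivers about 1 mC, making at most roughly 10 nmol of hydroxide at the wire. That is 1 cm away through buffered gel. Diffusion covers roughly a few tenths of a millimetre per step, and electrical migration perhaps 2 mm before allowing for buffering. With short steps and a fresh cuff, those products should largely stay behind.

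Finally, we turn the traces into a number. Ten responses at 1 Hz fit within the step, so averaging needn't mix in unblocked sweeps from outside it. Motor units differ in size, and sensory fibres contribute essentially nothing, so our number describes the motor response and doesn't count axons.

We should report 100 × (1 − 2/10), or about 80% conduction block at 80 µA, defined as the reduction in compound muscle response amplitude. We calculate it against each rat's own pre-step baseline, then give the mean and interval across the eight animals.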